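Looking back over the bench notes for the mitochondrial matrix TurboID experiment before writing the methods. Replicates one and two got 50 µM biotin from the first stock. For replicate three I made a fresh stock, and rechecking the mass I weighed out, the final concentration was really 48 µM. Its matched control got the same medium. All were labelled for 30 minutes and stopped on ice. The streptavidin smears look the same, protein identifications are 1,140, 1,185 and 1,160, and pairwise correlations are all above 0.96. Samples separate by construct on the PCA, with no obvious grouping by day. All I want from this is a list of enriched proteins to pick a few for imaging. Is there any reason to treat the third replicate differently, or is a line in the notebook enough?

A line in the notebook is enough, and I'd analyse all three replicates together. A 4% difference in biotin is comparable to ordinary weighing and pipetting error, and the matched control got the same medium. Your smears, identification counts, correlations and PCA all agree that replicate three behaves like the others.

In the methods, you can write "approximately 50 µM biotin for 30 minutes", or add "48 µM in replicate three" if you prefer to be exact.

Go ahead and pick your imaging candidates, favouring those enriched over control in all three replicates with several unique peptides. Checking them against MitoCarta will help you separate known matrix proteins, one of which would make a useful positive control, from the more interesting newcomers.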